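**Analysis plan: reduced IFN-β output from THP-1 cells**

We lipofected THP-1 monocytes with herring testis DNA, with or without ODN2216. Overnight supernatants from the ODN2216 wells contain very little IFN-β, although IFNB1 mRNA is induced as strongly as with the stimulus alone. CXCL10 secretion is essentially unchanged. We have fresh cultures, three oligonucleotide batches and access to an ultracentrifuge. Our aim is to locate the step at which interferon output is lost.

The main experiment will be polysome profiling. CXCL10 can escape a global translational shutdown, so its secretion does not establish that these cells are healthy or that the defect is specific to interferon.

1. We will compare stimulus plus ODN2216 with stimulus plus an equal mass of a control carrying thymines in place of the terminal guanines. We will include untreated cells, measure viability and test all three batches, since some batches also lower interferon mRNA and CXCL10.

2. About eight hours after transfection, we will add 100 µg/ml cycloheximide, separate cytosolic lysates on 10–50% sucrose gradients and record absorbance at 254 nm. Polysome loss will indicate global shutdown.

3. We will collect four fractions and add equal foreign RNA to each before extraction and RT-qPCR. For each transcript, we will calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum across fractions. IFNB1 shifting lighter while CXCL10 shifts heavier will indicate selective escape. We will follow endogenous transcripts because plasmid reporters can miss this.

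4. If gradients are unavailable, we will pulse with 1 µg/ml puromycin for ten minutes at about six hours, then compare an anti-puromycin immunoblot with total protein staining. This tests only global translation.

5. We will measure interferon in lysates, using brefeldin A as a positive control for retention, and complex the two DNAs separately to check delivery. We will also add cycloheximide at several times during stimulation. If both cytokines fall similarly, earlier CXCL10 production is an unlikely explanation.

Unchanged eIF2α and S6 phosphorylation will not exclude shutdown. Every rescue experiment will include mRNA and puromycin measurements, because caspase inhibition can restore secretion by raising mRNA while translation remains impaired.

If translation is normal, we will investigate secretion, protein stability and assay interference. The sensor, the escape mechanism and whether shutdown precedes cell death remain unknown.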